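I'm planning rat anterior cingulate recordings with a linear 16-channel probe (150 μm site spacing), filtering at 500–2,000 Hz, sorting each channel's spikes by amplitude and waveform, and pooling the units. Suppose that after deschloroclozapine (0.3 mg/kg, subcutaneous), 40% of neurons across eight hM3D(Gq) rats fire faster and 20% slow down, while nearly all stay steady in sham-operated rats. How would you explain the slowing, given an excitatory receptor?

Let's start with the circuit. hM3D(Gq) excites the cells that express it, but we record their neighbours too. Activated pyramidal cells recruit interneurons, and interneurons may express the receptor themselves, depending on the promoter. A neuron with little or no receptor can therefore receive more inhibition than excitation.

Could the handling produce the slowing? The drug can bind native receptors weakly, the vehicle injection can arouse the animal, and the probe compresses tissue that later relaxes. Provided the shams received the same dose and recording procedure, their steady firing makes all three unlikely to explain a fifth of the units.

Next, we might count one neuron on two channels. Sortable spikes usually come from within roughly 50–100 μm of a site, so at 150 μm spacing we expect only occasional duplicates. They could nudge the percentages, but cannot turn an increase into a decrease. Near-simultaneous spikes on adjacent channels would reveal them.

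Finally, our narrow filter blurs waveform differences, and strongly driven cells can produce smaller spikes that escape their cluster. The shams cannot reveal this. To explain all the slowing, though, it would have to affect about a third of the responding units, which seems unlikely. We can check whether slowed units first accelerate and shrink, which would also flag depolarization block.

Our best explanation is therefore real, indirect suppression through local inhibitory circuits, with 40% of neurons receiving net excitation and 20% net inhibition. That mixture is expected from an excitatory receptor in recurrent cortex, although these recordings alone cannot identify the interneurons responsible.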